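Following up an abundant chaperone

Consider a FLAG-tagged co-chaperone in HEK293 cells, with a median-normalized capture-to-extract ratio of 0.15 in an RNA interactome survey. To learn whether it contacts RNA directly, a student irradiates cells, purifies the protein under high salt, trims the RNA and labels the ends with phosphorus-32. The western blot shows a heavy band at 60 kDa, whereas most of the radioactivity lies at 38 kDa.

Reading only the 60 kDa position would dismiss this protein, yet weak average binding can conceal a scarce form that binds strongly. Probe the radioactive membrane itself for FLAG and take long exposures. Look for a minor band coinciding with the 38 kDa label. Both signals should require the tag, and the label should require UV.

Because this species runs fast, the decisive question is when it arose. Proteases act in irradiated and unirradiated extracts alike, so its presence without UV does not place it in living cells. Incubate lysate for increasing times, compare extracts with and without protease inhibitors, and move the tag to the opposite terminus. Growth with time, suppression by inhibitors or loss on retagging points toward cleavage. Report a binding subpopulation only after excluding cleavage in the extract, particularly as few such subpopulations are documented.

For each species, calculate (radioactivity − background) / its own unsaturated FLAG signal. Pooling the bands would dilute the minor form's score. A low score at 60 kDa does not establish an absence of binding, because RNA on the intact protein may be labeled inefficiently.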